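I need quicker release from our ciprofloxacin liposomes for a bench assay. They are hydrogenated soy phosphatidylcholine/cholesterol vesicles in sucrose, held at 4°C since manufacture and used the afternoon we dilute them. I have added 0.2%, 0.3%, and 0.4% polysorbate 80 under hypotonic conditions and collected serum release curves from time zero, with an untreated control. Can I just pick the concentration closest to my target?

Yes, go ahead. Polysorbate 80 becomes a problem when these liposomes are frozen, because the lipid agglomerates even with sucrose present. Freezing also crystallizes the trapped drug, so even compatible surfactants give mostly a burst followed by slower release. Your vesicles go from refrigerator to assay without freezing, so neither concern applies.

In liquid samples, your treatment is a suitable way to speed release throughout. Overlay the curves with the control, choose the lowest concentration that meets your target, and confirm it on a fresh preparation.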